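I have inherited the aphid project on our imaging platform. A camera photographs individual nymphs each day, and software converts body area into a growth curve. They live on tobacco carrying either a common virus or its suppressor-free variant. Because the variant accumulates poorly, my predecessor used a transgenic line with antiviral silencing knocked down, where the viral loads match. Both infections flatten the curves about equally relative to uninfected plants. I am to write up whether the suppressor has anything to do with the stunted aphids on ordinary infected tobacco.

What can the camera distinguish? An aphid that refuses sap and one harmed by sap both look small. The knockdown might change which of these happens, so overlapping curves neither clear the suppressor nor show that this line represents ordinary tobacco.

I need mock, intact and variant treatments on both lines, with loads checked. After imaging, I will move all groups to healthy ordinary plants and compare their new growth rates with those of transferred mock aphids from the same line. Separate adults, about 15 per treatment, will give me 12-hour electrical penetration graphs. Less phloem ingestion followed by recovery means deterrence. Undiminished ingestion without recovery suggests toxicity. Anything else stays unresolved.

The deciding question is which treatment behaves like intact virus in ordinary tobacco. If the variant does so in the knockdown, the suppressor is dispensable as a trigger, though it may help the virus accumulate. If intact virus acts differently only in the knockdown, I have uncovered a latent suppressor activity, which cannot explain the ordinary infection. The write-up will have to wait.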